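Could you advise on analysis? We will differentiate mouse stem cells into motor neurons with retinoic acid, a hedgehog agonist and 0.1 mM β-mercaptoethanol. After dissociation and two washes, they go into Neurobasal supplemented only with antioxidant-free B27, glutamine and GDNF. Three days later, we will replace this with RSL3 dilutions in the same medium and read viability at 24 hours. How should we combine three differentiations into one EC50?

Reply: I first looked for a routine ingredient that would swamp the drug, because small side effects grow with concentration. Ordinary buffer ions, for instance, can loosen a disordered protein before its shape is measured by mass spectrometry. β-Mercaptoethanol is a candidate, as it can conceal RSL3-induced ferroptosis even with antioxidant-free B27, probably by trapping radicals. Labs disagree on this, so check it whenever a treatment medium contains the thiol.

Yours doesn't. The washes and medium replacement leave essentially none to react with radicals or drug, so the standard analysis applies.

Calculate viability as 100 × (treated − blank) / (vehicle − blank). Fit each differentiation separately, average the three log EC50 values, and convert the mean and its confidence interval back to concentrations, with n = 3.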